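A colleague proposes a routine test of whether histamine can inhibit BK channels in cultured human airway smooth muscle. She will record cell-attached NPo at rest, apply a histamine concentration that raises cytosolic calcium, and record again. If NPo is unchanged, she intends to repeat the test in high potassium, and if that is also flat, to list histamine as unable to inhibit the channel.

Most of us would also begin with agonist alone and then depolarize, and a clear fall would answer her question. Two flat results would not justify her proposed conclusion, though. In rat renal arteriolar myocytes, angiotensin II leaves BK activity flat under both conditions, while reducing it by roughly 90% when ionomycin keeps calcium elevated.

Whether histamine behaves this way in airway cells isn't established, so I suggest the following as a trial. She should use calcium imaging to see whether histamine adds any rise on top of ionomycin. For the patches, she should record a baseline in saline with 1.8 mM calcium, add 1 µM ionomycin, record the plateau, and introduce histamine without removing the ionophore. The quantity to calculate is 1 − NPo(histamine plus ionomycin)/NPo(ionomycin). Cells given vehicle at the same stage will show how much activity fades unaided, and any fall beyond that should be described as inhibition at high calcium.

I recommend approving the plan with this step added for the case where histamine alone leaves activity flat.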